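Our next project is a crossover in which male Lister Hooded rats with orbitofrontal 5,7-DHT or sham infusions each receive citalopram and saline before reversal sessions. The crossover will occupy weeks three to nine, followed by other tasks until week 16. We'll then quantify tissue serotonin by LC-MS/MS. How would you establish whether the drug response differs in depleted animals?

Ordinarily you would keep only rats depleted at necropsy, but that could discard good animals. Local depletion of about 80% at three weeks can be undetectable beyond three months, whichever instrument you use.

Operate on extra, identically treated rats in the same batch. Randomly take at least five lesioned animals and five shams when the crossover starts, and another such set when it finishes. Compare orbitofrontal serotonin between groups each time, which checks the procedure across your dosing period. If both collections show strong loss, analyze the crossover without dropping rats for normal final readings.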